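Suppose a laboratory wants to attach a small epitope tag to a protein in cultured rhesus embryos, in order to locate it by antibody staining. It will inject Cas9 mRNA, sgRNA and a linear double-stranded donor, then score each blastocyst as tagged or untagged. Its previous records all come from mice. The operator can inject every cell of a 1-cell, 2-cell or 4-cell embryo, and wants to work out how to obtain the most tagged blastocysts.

A tagged embryo arises when at least one injected cell repairs its cut using the donor. If each cell succeeds with probability p, then n independent cells all fail with probability (1 − p)^n. The positive fraction is therefore F = 1 − (1 − p)^n.

Holding p constant makes later injection look best, but p depends on stage. To match a zygote success rate z, later cells need p = 1 − (1 − z)^(1/n). For an illustrative z of 0.5, that is about 0.29 at two cells and 0.16 at four. Below those values, waiting loses.

Mouse 2-cell embryos, with their long G2 phase and open chromatin, clear the threshold. Cynomolgus embryos apparently do not: expect F to drop sharply at two cells and further at four, despite approaching genome activation. The cause is unknown and the evidence is narrow, so for rhesus the zygote is a default borrowed from a close relative.

With n fixed at one, further gains must come from p. Microhomology-mediated end joining uses POLQ and competes for the same breaks, so briefly lowering POLQ favours donor repair. This leads to the procedure.

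1. Watch from about six hours after sperm injection, and inject 1–3 pl once two pronuclei show.
2. Use 100 ng/µl Cas9 mRNA, 50 ng/µl sgRNA and 100 ng/µl donor with roughly 800-base arms.
3. Include 100 ng/µl CasRx mRNA and three or four POLQ guides at 50 ng/µl each.
4. Divide at least three collections between POLQ and control guides, confirming knockdown by quantitative RT-PCR.
5. Compare tagged blastocysts per injected embryo within collections, since the formula ignores deaths, and sequence both junctions.

Move to a later stage only if it outperforms concurrent zygotes. The knockdown's genomic safety is barely characterized, and monkey experience ends at cultured embryos.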